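How much does being the right size prove? I've been reading about small RNAs in material infected with the virus LCMV. Counting all viral reads of 21 to 23 nucleotides can overstate the silencing RNAs, because other fragments, probably ends of viral messenger RNA, reach that length too.

Guanine-rich DNA raises a similar difficulty. One strand, folded with its loops arranged a certain way, crawls through a native gel beside structures built from several strands. Anyone calling every slow band multistranded overcounts. Both times, a single coordinate lumps different molecules together.

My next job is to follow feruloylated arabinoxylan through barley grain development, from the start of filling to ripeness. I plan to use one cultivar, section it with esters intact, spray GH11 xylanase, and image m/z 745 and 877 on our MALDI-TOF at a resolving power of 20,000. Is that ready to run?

Not until I know what else sits at those masses, since mass is my read length or band position, and it will merge whatever coincides. In young wheat, heavy acetylation gives ions at 743 and 875 whose M+2 isotopes hide the weak feruloylated peaks. I can only suspect this of barley. If it holds, I'd overstate early ferulate and might flatten or reverse the trend.

I'll therefore look for 42 Da acetyl ladders at each stage after xylanase alone. Adjacent sections will get xylanase plus acetylxylan esterase, which uncovers the targets in wheat, for three hours at 40 °C in saturated humidity. I must first confirm that the esterase leaves a feruloylated standard intact. With it, 743 and 875 should vanish, and real ferulate peaks should remain. If any stage shows ladders, I'll use both enzymes for the whole series.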